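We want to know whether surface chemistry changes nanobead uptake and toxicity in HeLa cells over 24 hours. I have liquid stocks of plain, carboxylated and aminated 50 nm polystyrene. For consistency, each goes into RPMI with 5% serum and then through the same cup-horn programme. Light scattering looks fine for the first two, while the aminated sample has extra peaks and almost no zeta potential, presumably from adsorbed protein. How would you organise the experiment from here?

What stands out is that you have only sized the aminated beads in medium after sonicating them. That step can itself aggregate them, even with a programme that suits plain and carboxylated beads. Their low zeta potential does not settle the matter, because they can lose nearly all their apparent charge and still be mostly single shortly after vortexing. Avoidable clusters would change delivery and uptake, and you could mistake that for surface chemistry.

I would proceed as follows, with most attention on the second step.

1. Size each stock in water. A polydispersity index (PDI) under about 0.08 means there is probably little for sonication to break apart.
2. Make a new dilution of each in your exposure medium and share it between two tubes. Only vortex the first, and run your programme on the second. Read both straight away, along with medium alone.
3. If extra peaks or broadening appear only in the second tube, stop sonicating that bead type. If neither tube looks good, look into the medium, bead concentration and stock.
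4. For each surface, keep the gentlest handling that reliably gives one dominant peak near the bead size and a PDI of roughly 0.2 or below. Vortexing is the first choice for your aminated beads. The cells should receive equally well dispersed beads, even if you mix them differently.
5. Use electron microscopy to verify that singles predominate, with just occasional pairs or triplets. Scattering rises roughly as the sixth power of diameter, so it overstates rare clusters.
6. Mix the aminated suspension immediately before dosing, and size all three again after 24 hours at 37°C. Expect the aminated distribution to broaden even without sonication, and take that into account for late readouts.

This advice rests on a narrow range of beads and conditions, and the mechanism is unresolved. Redo the two-tube check if you change supplier, size, medium or sonicator settings.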